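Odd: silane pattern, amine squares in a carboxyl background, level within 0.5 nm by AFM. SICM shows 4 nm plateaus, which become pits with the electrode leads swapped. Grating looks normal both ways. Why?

You're almost certainly imaging surface charge. Near neutral pH, the amine squares are positive and the carboxyl background is negative. As the pipette approaches, each surface's counterion cloud causes salt to accumulate or deplete at the tip, depending on the bias direction. That changes the current, and the feedback reports its compensating movement as height.

Swapping the leads reverses the bias across the pipette, so plateaus become pits, which real topography wouldn't do. The grating looks normal because its tops and bottoms presumably have the same chemistry, so any offset cancels.

To confirm this and reduce the artefact, I'd work in this order:

1. Scan one area at positive and negative bias, such as 50, 100 and 200 mV, setting the voltage in software. The difference between polarities should shrink towards zero bias. Check the zero-current offset first, wait 2–5 minutes after switching and re-establish the baseline current at each voltage.
2. Raise the salt in both bath and pipette, to 0.5–1 M KCl if the sample allows. The screening length falls from about 1 nm at 100 mM to 0.3 nm at 1 M, so the contrast should fade markedly.
3. Use the lowest workable bias and a gentle setpoint, around a 0.5–1% current drop, to keep the tip farther from the surface. A modestly wider pipette costs resolution and is unlikely to help much.

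Don't rely on averaging opposite biases for true heights. The tip's standoff is greatest near zero charge and falls for either sign, so the more strongly charged surface still looks too low. Your average may come out flat simply because the two charges are similar in magnitude.

If you need cleaner topography, bias-modulated SICM around zero mean bias is much less sensitive to charge. Otherwise, trust the AFM heights.

Keep the images you have, since the difference between polarities is nearly proportional to charge contrast and good evidence that your patterning worked. In 150 mM NaCl with a 1% setpoint and a 10–50 nm inner radius, square minus background charge in mC/m² is roughly 5.8 times (step at −100 mV minus step at +100 mV), with steps in nm and pipette bias relative to the bath. Treat that as an estimate on silanes, and check it by modelling your own tip geometry and conditions.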